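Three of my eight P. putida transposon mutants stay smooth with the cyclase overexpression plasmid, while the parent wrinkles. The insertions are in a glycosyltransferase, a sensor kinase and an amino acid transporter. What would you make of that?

The glycosyltransferase is your most convincing hit, since wrinkling needs exopolysaccharide. See whether it lies in the pea, peb or bcs cluster, or among LPS genes, which can also affect morphology. The kinase could plausibly regulate matrix production, especially if it is gacS. The transporter is least certain, although amino acids such as arginine do influence c-di-GMP in P. putida.

Three out of eight is a lot unless these were preselected, so first rule out broken plasmids, as high c-di-GMP selects strongly for them. Introduce the plasmid afresh into the plasmid-free mutants and spot several clones beside the parent, with empty vector controls. Also put plasmid from each smooth strain into the parent. If that wrinkles, the plasmid is fine. If your construct is rup4959 on pBBR1, do these transfers by conjugation, since electroporation may itself rearrange it.

Use Congo red plates and allow a couple of extra days, since slow growers may just wrinkle late. Pale colonies suggest missing matrix, while red but smooth ones suggest too little or poorly assembled matrix. A c-di-GMP reporter would separate a failure to raise the signal from a failure to respond.

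For hits that hold up, complement or make a clean deletion, because the insertion may be affecting downstream genes.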